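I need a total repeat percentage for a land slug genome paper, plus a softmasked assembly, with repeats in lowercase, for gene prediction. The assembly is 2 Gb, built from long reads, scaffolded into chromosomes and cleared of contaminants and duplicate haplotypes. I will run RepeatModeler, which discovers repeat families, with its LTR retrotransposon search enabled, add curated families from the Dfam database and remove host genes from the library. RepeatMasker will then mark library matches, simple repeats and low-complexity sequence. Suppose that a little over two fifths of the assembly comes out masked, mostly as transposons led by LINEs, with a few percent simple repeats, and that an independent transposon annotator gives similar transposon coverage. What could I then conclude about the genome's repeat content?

What RepeatMasker counts is assembled bases that resemble a library entry or look like simple or low-complexity sequence. Calling that the total repeat content assumes that the repeats both reached the assembly and were recognizable.

Inflation is unlikely. You have removed duplicate haplotypes and contaminants, and filtering host genes keeps ordinary gene families from being counted. A large missed population of young transposons is also unlikely, since abundant, similar copies are what discovery programs find best, and your second annotator agrees. Very old copies will have decayed beyond recognition by either program, but that limit applies to any repeat annotation.

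Satellite DNA is a different matter. RepeatModeler is designed for interspersed repeats and works from samples of the assembly, so it can miss tandem families concentrated in a few places. RepeatMasker's simple-repeat search covers short motifs, so arrays of longer units can stay in uppercase unless the library contains them. Agreement from another transposon annotator says nothing about those arrays, because it is not looking for them. Long, nearly identical arrays can also collapse or drop out even with long reads. In 2 Gb, every 100 Mb of unmasked satellite would add five percentage points, so a few hundred megabases would change your headline figure and could rival the LINEs. Nothing you describe tells us whether this slug has that much.

You could conclude with good confidence that at least two fifths of the assembly, over 800 Mb, is repetitive, and that LINEs lead among the identified transposons. The risk lies in presenting that as the genome's total, or the remainder as unique sequence. Before quoting a total, run a dedicated tandem search that allows long units, such as Tandem Repeats Finder with a maximum period of 2,000 bases, and merge its intervals with your mask, counting overlaps once. Report the merged figure as the detected repeat content of the assembly, and use that softmasked version for gene prediction.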